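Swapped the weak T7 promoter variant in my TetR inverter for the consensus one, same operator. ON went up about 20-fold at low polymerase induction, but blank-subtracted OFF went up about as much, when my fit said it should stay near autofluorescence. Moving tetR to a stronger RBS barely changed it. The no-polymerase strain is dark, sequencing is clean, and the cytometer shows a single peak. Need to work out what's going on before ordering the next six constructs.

My best bet is that TetR is already saturating and you're seeing T7 leak that extra repressor can't remove. It scales with drive x, the polymerase level divided by the promoter's activation constant, so ON and OFF rise together at low induction. A constant floor fitted to the weak promoter would miss this. Subtract nonfluorescent cells and refit with a separate leak term, δx, which keeps growing even after ON saturates. The coefficient δ belongs to the repressor and operator arrangement, so one value should fit both promoters.

The other candidate is that the stronger RBS didn't deliver more active TetR, since RBS strength depends on context. Too little TetR would also scale both states together.

To separate them, titrate TetR from an independent cassette with both promoters at two polymerase levels, without aTc, and check TetR by blot. If OFF plateaus while TetR keeps rising, the promoter architecture is limiting, and the plateaus plotted against x should follow one line through the origin. If OFF keeps falling, you need more TetR or a lower-copy reporter.

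Hold the six constructs until then. Given a plateau, spend them on moving tetO closer to the start site and adding a second operator, because TetR blocks initiation much better than it stops elongating T7 polymerase. Each needs its own repression fit and ON measurement, since the early transcript changes too.

If none helps, you can repress the polymerase gene as well. An intermediate promoter or weaker reporter RBS would also lower OFF, at the cost of ON.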